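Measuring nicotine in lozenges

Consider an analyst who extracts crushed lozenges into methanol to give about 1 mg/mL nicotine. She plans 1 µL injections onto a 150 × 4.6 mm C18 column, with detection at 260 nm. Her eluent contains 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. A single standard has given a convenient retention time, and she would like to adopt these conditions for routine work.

Her injection occupies less than a thousandth of the column's roughly 1.5 mL void volume, which would ordinarily make its solvent unimportant. That reasoning fails when retention relies on a dilute chaotropic anion such as hexafluorophosphate. At 5 mM, one microliter of methanolic sample can deform the nicotine peak differently on each injection. A single chromatogram cannot reveal this variation.

She should increase the salt to 20 mM in the aqueous component and, where practical, make the final solutions in mobile phase. Nicotine will elute later, and a warmer column or slightly more acetonitrile will recover the time. If neither eluent nor solvent can change, she should inject 0.5 µL.

Before adopting any version, she should superimpose about six runs of her strongest sample, using its actual solvent and volume, and compare widths, shoulders, tailing and areas. This check is necessary because the effect has been characterized only narrowly. Neither its mechanism nor the minimum safe salt concentration is established.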